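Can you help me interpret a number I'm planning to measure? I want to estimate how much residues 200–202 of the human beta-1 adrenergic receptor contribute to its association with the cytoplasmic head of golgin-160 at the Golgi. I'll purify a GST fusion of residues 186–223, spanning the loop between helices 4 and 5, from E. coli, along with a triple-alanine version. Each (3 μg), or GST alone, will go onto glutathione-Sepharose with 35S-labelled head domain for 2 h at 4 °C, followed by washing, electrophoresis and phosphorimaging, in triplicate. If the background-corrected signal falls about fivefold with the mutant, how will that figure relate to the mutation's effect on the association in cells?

Let's draw the receptor in the membrane first. Its N-terminus is outside, so the loops alternate: helices 1 and 2 are joined inside, 2 and 3 outside, 3 and 4 inside, and 4 and 5 outside. That puts residues 200–202 in the second extracellular loop, which faces the lumen while the receptor passes through the Golgi. Now we add the golgin-160 head, which sits in the cytoplasm. There is a bilayer between them.

We might also worry that a short fragment on GST folds unnaturally. That is plausible here, since it includes hydrophobic helix residues and cysteines that normally form disulfides, one of them to helix 3. It could explain a reproducible, mutation-sensitive signal. But even perfect folding wouldn't rescue the interpretation, because the tube lets two surfaces meet that are in separate compartments in cells. Subtracting GST background doesn't correct for that.

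So our fivefold drop would describe binding to an isolated fragment and give no estimate of the effect in cells, where these residues should contribute nothing as a direct contact. The mutation could still change association indirectly, by altering receptor folding or delivery to the Golgi, but the pull-down wouldn't predict that.

To find a real contact, we should use cytoplasmic segments, starting with the third intracellular loop between helices 5 and 6, roughly residues 249–325. We would then test promising mutations in full-length receptor with a proximity assay in intact cells, checking expression and Golgi localisation.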